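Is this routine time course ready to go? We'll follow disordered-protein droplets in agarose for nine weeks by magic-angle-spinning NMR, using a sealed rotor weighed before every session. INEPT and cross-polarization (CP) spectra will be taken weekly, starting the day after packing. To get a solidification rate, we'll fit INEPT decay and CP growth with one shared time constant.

Drying is the obvious worry, but sealing and weighing cover that. What concerns me is treating intensity as a head count while the sample's physical state evolves, since anything else that boosts the signal will pass for extra material. A wheat leaf can look wetter from below than from above by infrared reflectance, probably because structure affects the reading too.

INEPT is boosted by motion, so late spectra could overstate the liquid fraction and corrupt your rate. After a small dip, it can grow and sharpen for weeks despite accumulated solid, probably because the remaining mobile protein tumbles faster. Other groups' experience varies, so check your own sample.

Drop the shared constant and the forced decay before you run. Start immediately after packing, since solid can form within hours, and sample repeatedly for two days. Fit the early slopes separately, then continue beyond the CP plateau. If INEPT climbs, compare linewidths, measure proton and carbon T2 to see whether slower relaxation accounts for it, and check parallel samples for proteolysis and dissolved droplets.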